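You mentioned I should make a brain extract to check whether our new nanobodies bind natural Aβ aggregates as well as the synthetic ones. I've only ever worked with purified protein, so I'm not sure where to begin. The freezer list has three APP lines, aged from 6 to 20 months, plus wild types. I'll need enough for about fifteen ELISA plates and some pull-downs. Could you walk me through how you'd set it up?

I'd make one large, detergent-free extract from your oldest plaque-bearing mice, plus a matching wild-type extract. First check each line's mutations, because Arctic, Dutch, Iowa and Uppsala changes lie within Aβ and could affect binding. Favour the normal human Aβ sequence, ideally at 15 to 20 months, and pilot one hemisphere per suitable line before committing the rest. A line with abundant diffuse plaques may yield more than one with more total Aβ in dense cores, probably because loose deposits disperse during homogenisation.

Weigh the frozen forebrain and add 5 mL per gram of ice-cold TBS with protease inhibitors. Homogenise on ice with about 20 strokes of a Dounce, avoiding foam and sonication, which can alter aggregates. Spin at 16,000 g for 30 minutes at 4°C and collect the supernatant, avoiding any fatty layer. This retains large aggregates, so binding won't prove recognition of small oligomers, and a harder spin could cost you much of the signal. Keep the pellet, which contains most of the plaque fibrils. Treat the extract as potentially seeding-active and work in a safety cabinet.

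Titrate each pilot from 1:2 to about 1:250 in a sandwich ELISA, capturing with your nanobody and detecting with an established Aβ antibody. Coating extract directly works poorly because other proteins swamp the Aβ. Include wild-type extract, an irrelevant nanobody and a known Aβ capture antibody. Also spike synthetic aggregates into wild-type extract to reveal interference. Choose the line giving the most usable wells per brain.

Expect roughly 1.5 mL per brain. Fifteen full plates at 50 µL per well and a 1:10 dilution need about 7 mL, so with pull-downs and repeats I'd budget eight brains, adjusting after the pilot. Pool the extracts and mix while dispensing to keep large aggregates suspended. Freeze single-use aliquots in low-binding tubes and store at −80°C.

For pull-downs, start with 250 to 500 µL, preclear with blank beads, and incubate with nanobody beads for two hours at 4°C. Wash, then blot bound and unbound fractions for Aβ. Antibodies such as 6E10 also recognise APP, so look for the band near 4 kDa.

If only the known antibody gives a signal, try the resuspended pellet before giving up, as your nanobodies may prefer fibrils. If it fails too, try another line or a 1:3 tissue-to-buffer extraction.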